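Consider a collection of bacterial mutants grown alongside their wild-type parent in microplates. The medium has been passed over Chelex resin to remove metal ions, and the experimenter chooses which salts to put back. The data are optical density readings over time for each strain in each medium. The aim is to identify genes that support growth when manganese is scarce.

Start with what makes a mutant visible. Define R = mutant growth / wild-type growth, using blank-corrected optical density before the plateau. R falls below one only if the medium imposes a shortage that the missing gene helps to withstand.

Suppose growth depends on enzymes that accept either manganese or iron. As a sketch, their usable supply is S = Mn + a × Fe, where a describes how well iron substitutes. Wild type needs supply W, and a less economical mutant needs a larger supply M. The strains separate clearly when W ≤ S < M. Restoring everything except manganese can lift S above M, making R about one and hiding the gene.

Just 1 µM iron can erase such a defect. That observation concerns one gene in one species, and substitution remains an untested explanation, so the design must check for masking directly.

1. Keep S low. Chelex-treat RPMI with 1% casamino acids and restore only 1 mM MgCl₂ and 100 µM CaCl₂.
2. Reduce stored metal by preculturing overnight in this base, then dilute 1:100.
3. Vary the inputs separately. Use the base, individual 1 µM additions of manganese, iron and zinc, and all three combined.
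4. Pilot with wild type and preferably a known sensitive mutant, because masking appears only in their difference. If growth is negligible, add the minimum supplement and verify that the defect persists.
5. Select mutants with R below one in the base and closer to one with manganese. The model allows iron rescue, so retain those too.
6. Since several metals are absent, establish specificity independently. Look for a worse defect without manganese importers, relative to that parent, or a defect caused by calprotectin but not by its variant that cannot bind manganese.
7. Measure cellular manganese and a starvation reporter. Equal content with a stronger signal suggests higher demand.
8. Vary carbon source and oxidative stress, since demand depends on both.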